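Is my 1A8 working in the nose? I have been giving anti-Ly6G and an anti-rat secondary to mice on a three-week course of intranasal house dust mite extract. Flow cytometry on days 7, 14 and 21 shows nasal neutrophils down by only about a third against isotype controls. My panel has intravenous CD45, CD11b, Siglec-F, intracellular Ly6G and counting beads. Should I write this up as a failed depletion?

Nasal neutrophil counts combine two populations, Siglec-F+ and Siglec-F−, and weeks of this treatment can reduce the first more consistently than the second. Your modest drop could conceal the near loss of one population.

Split your extravascular CD11b+ Ly6G+ cells by Siglec-F. For each subset on each day, report absolute counts and 100 × (1 − treated mean / same-day isotype mean), with a confidence interval. Judge success separately, since your experiment tested only the cells that fell.

Evidence for this unevenness is limited and mixed, so check whether your allergy model shows it.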